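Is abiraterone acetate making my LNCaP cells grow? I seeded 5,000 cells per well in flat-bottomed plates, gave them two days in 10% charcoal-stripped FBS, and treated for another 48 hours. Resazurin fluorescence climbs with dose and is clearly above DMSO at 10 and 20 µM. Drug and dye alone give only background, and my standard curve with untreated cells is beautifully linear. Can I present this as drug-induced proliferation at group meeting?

Best answer: Not from these data. The likelier explanation is that a similar number of cells is reducing more dye. Abiraterone acetate can do this in hormone-deprived monolayers even as DNA and ATP remain unchanged or edge downward.

Neither of your controls tests that possibility. The blank contains no cells, and the standard curve contains no drug.

Repeat the series with sister wells for DNA and ATP at every dose, and inspect the cultures before reading them. Remove background and set the stripped-serum DMSO value to one for each assay. Now divide relative fluorescence by relative DNA to obtain R. The percentage by which resazurin overestimates cell number, as judged by DNA, is 100 × (R − 1).

If R is above one across independent runs, title your slide "Increased reducing activity per unit DNA". Keep the word proliferation for an actual increase in DNA or counted cells. I would also leave the mechanism open, since cytoplasmic reductases are a plausible cause but have not been proven responsible.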